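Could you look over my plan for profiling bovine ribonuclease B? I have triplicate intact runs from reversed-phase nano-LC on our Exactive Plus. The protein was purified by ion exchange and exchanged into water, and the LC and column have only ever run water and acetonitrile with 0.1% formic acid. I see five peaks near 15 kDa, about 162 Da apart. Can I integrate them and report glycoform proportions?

Yes, you can use the runs you have. Extra peaks become a concern when trifluoroacetic acid (TFA) is in the solvents or sample, because it clings to proteins in steps of 113.993 Da. On an Exactive, those adducts can survive maximum in-source CID, and the remedy is All Ion Fragmentation at 10 eV. Your system has seen only formic acid, and your preparation introduces no TFA, so there is no reason to add that activation.

Average the spectra across the whole elution peak, since glycoforms may elute at slightly different times. Deconvolute all three runs with the same charge range and settings. Match the masses to the protein with its disulfides intact plus the expected high-mannose glycans. Your spacing fits one hexose, 162.053 Da, as expected for the familiar series with five to nine mannoses.

Divide each intensity by the sum of all five, then report the mean and standard deviation across runs. Describe these as relative signal abundances, with compositions proposed from intact mass.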